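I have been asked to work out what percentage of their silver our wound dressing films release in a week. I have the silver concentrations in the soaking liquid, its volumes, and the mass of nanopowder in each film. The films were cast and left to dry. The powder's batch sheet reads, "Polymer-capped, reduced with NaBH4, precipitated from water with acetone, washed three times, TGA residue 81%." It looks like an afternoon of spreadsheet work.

Acetone after borohydride is what catches my eye. Spent reductant becomes sodium borate, which can drop out alongside the particles whenever acetone goes in. It also survives heating, so that 81% tells me only the most silver there could be. If I put it in my denominator, I may overstate the loading and understate the percentage released.

I need some retained powder first. I will digest a weighed sample in nitric acid and get its silver fraction, w, by plasma emission. Percentage release is then 100 × silver mass in the liquid / (w × powder mass in the film).

If w matches 0.81, the batch sheet figure will do. If it falls short, I will request boron and sodium analysis and look for borate diffraction peaks below 38° 2θ with copper radiation. I cannot borrow a correction, since too little is known about how batches vary.

These films were simply dried, so any salt should have stayed in them. Coagulating them in water might have removed it, but would not have supplied the missing silver.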